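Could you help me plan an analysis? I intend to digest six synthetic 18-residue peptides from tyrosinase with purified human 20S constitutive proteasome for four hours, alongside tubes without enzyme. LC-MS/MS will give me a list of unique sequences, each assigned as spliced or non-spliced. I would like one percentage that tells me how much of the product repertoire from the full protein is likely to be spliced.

One percentage from 18-mers will overstate protein splicing. Products keeping a substrate end score as spliced about half the time, and internal ones about one time in eight.

Subtract your enzyme-free hits first. That misses digested synthesis impurities, which can look spliced, so also search the undigested peptides for faulty precursors and discard products sharing their junctions. Confirm key products with independently synthesized substrate.

Apply an eight-residue minimum throughout. Call anything containing the substrate's first or last residue, in either splice partner, terminal, and the rest internal. Report two percentages, one per class.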